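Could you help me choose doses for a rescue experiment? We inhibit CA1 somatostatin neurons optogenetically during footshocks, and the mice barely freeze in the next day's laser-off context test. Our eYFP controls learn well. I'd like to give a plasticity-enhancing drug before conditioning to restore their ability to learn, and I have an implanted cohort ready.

First silence those neurons again at recall, because learning may need no rescue. A memory acquired during silencing can stay hidden until that state returns.

A day after conditioning, run shock-free sessions of two minutes off, three on and two off, using your training light settings. Test both the conditioning chamber and a novel one, counterbalanced, since recovery may appear in only one. Compare the rise from baseline with eYFP controls and opsin mice shocked without light.

A reversible, pairing-dependent rise would redirect your rescue toward retrieval. Evidence across labs is mixed, so check this before choosing doses.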